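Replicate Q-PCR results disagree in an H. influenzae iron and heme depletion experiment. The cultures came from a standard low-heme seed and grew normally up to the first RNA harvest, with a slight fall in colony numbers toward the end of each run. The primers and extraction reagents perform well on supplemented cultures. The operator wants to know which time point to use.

The likely cause is too little seed heme for this strain. Starvation can make RNA erratic before counts drop, so distrust the earlier harvests too. Keeping only the sample with the highest count will not solve the problem.

Start again with about 2 μg/ml heme in the seed, then wash and deplete as before. Plate every 30 minutes until well after the final harvest. Accept the run when viability is sustained and independent cultures give consistent total RNA and target yields at every time. Requirements vary between strains, so adjust the concentration if necessary.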